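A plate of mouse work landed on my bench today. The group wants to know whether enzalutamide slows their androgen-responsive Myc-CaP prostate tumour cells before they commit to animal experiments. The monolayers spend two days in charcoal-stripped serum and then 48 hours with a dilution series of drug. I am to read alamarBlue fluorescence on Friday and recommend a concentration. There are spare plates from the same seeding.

I will need those spares. The reader reports cell number multiplied by how much dye each cell reduces, and enzalutamide appears to increase the second term. In androgen-deprived human prostate cancer monolayers, it can lift fluorescence above vehicle while DNA and ATP hold steady or slip. That evidence is narrow and may not carry over to mouse cells, but if it does, I could mistake an inhibitor for a stimulant.

So my recommendation will rest on DNA content. At each concentration I will measure DNA, ATP and fluorescence in matched wells, keeping the dye within its linear range. After subtracting blanks, I will divide each readout by its stripped-serum vehicle value and calculate R = relative fluorescence / relative DNA. The dye overstates cell number by 100 × (R − 1) percent.

Wells of drug and dye alone are worth having, but they cannot reveal an effect that needs living cells. If R stays above one in independent repeats, I will report more reducing activity per unit DNA. If it stays near one, the dye is usable for this line and drug.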